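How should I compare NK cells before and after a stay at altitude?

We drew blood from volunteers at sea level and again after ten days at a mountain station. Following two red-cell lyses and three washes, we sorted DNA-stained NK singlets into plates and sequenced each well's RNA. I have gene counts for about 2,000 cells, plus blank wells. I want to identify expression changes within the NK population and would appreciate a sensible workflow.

Most people would apply standard quality filters and run a paired comparison, but those filters miss wells in which a red cell travelled with the NK cell. The passenger adds no nucleus for the sorter to detect, and the NK transcripts make the library look healthy. Altitude stimulates the production of reticulocytes, which are rich in globin mRNA, so the reads lost to globin may differ between your visits and imitate regulation.

Thorough washing does not make this rare. For mouse leukocytes, a rough expectation is globin in 40% of acceptable wells, with very high levels in some. The evidence behind that is narrow, and your human samples need their own estimate.

Begin by computing, for each well, score = [log(HBA1 + 1) + log(HBA2 + 1) + log(HBB + 1)] / 3, with each gene expressed in normalised counts per million. Also calculate what fraction of the well's counts are globin.

Plot the distributions of the score and all three genes. You are looking for a group near zero and distinct higher groups in which the genes go up together, which would suggest co-sorting. If every well, including the blanks, has a similar background, suspect ambient RNA. Place tier boundaries at the low points of your own histogram, as their positions vary with depth and scaling. A smooth distribution should stay a continuous score. Do not label tiers as numbers of red cells, because differences in maturity could also produce them.

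Now comes the important part. Retain wells that are plainly NK cells and have adequate depth outside globin, and include tier as a covariate in the paired model. Do likewise for any test of genes detected. Deleting all positives could selectively strip out your altitude samples.

Finish by tabulating tiers against volunteer, plate and visit, and checking that no cluster merely tracks a tier. How much adjustment helps is uncertain, so put most trust in altitude effects that also appear among globin-free wells.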